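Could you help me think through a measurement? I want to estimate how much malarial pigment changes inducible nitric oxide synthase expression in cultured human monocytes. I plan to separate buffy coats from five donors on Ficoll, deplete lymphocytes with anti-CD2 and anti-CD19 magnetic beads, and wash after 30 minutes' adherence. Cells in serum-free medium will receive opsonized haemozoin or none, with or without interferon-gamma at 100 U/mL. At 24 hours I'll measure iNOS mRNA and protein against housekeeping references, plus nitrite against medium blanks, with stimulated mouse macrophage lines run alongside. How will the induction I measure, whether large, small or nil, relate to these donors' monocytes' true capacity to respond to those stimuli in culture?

Consider what one of these monocytes goes through. It waits in a buffy coat, is spun through Ficoll and washed, then sits among beads aimed at its neighbours. It attaches to plastic, loses its serum, and meets pigment and interferon. Could it arrive dying or unable to respond? To hide a strong induction, that would have to affect most cells across five donors. Negative selection leaves its receptors essentially untouched, and brief adherence causes mild, transient activation. Some cells will die over 24 hours without serum, but monocytes prepared this way ordinarily phagocytose and respond well to interferon-gamma at 100 U/mL. Wholesale failure is unlikely with reasonably fresh buffy coats.

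Over the next few hours, the cell swallows haemozoin, produces an oxidative burst and retains the undigested crystals. Its later functions may be impaired, including some responses to interferon, but that belongs to the pigment effect you want to measure. Your interferon-only wells give the comparison.

By 24 hours, any nitric oxide it has made will be accumulating partly as nitrite. Low output could fall below detection, particularly as human monocytes make little of the cofactor tetrahydrobiopterin. That would matter if nitrite were your only readout, but cofactor shortage would not conceal substantial mRNA and protein induction.

I therefore expect your measurement to reflect these monocytes' real capacity under these conditions at 24 hours, and the likeliest result is little or no induction, with nitrite near the blanks while the mouse lines respond strongly. Human monocyte NOS2 is much less readily induced in culture than its mouse counterpart, so that contrast would be biological. Because the mouse lines cannot validate human-specific reagents, confirm that your primers and antibody detect human iNOS. Viability and CXCL10 induction in interferon-only wells would make a nil result easier to defend, though it would not describe monocytes in malaria patients.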